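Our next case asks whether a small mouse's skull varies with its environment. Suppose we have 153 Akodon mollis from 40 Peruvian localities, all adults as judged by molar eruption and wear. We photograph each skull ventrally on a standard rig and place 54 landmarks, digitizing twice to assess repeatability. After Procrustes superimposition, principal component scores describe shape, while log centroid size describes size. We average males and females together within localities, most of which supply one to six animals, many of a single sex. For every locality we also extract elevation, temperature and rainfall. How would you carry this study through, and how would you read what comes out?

With about four skulls per locality, each mean depends on which animals were caught. An all-male sample differs from a balanced one by half the sex difference, so dimorphism could masquerade as geography. To create an environmental trend, however, it would have to be substantial, and sex ratio would have to track the environment across 40 localities. Cranial dimorphism in small mice such as Akodon is generally slight relative to individual variation, so pooling should mainly add a little noise. Comparing sexes within mixed localities readily checks this.

A more consequential limit is that elevation and temperature are closely linked, while neighbouring localities share both climate and ancestry. Their contributions may be only partly separable.

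The study can proceed with sexes pooled. After confirming that digitizing error is small, average the duplicates and calculate locality means. Regress log centroid size on the environmental variables, allowing for unequal sample sizes and spatial correlation, and treating elevation and temperature as one gradient if necessary. Analyse the shape scores jointly by multivariate regression, with and without size, and draw the fitted landmark changes. A size association indicates a cline, such as larger skulls at colder sites. A shape association that disappears after size adjustment suggests allometry, while one that persists indicates environmental patterning beyond size. No association means that any trend is too weak for these samples to resolve. Positive results would show that skulls vary with environment, leaving open whether adaptation or developmental plasticity is responsible.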